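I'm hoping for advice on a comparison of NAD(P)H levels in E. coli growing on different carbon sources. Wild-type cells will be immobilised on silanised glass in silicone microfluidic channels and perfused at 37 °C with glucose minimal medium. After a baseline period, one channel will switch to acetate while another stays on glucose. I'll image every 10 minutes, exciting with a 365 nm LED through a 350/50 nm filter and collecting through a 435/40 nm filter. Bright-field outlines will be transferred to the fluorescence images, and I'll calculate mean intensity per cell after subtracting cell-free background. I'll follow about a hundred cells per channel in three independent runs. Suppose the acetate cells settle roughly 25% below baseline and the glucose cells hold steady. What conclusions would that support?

If it holds across the three runs, that result would support the conclusion that switching to acetate lowers cellular NAD(P)H fluorescence by about a quarter, consistent with less reduced cofactor per unit cell area.

Flavins also absorb at 365 nm, so could they be driving the change? They would have to emit strongly in your 415–455 nm collection band, but their emission peaks near 525 nm and is negligible there. NAD(P)H emits around 440–460 nm and should be the main contributor, while tryptophan is barely excited at 365 nm. Any steady residual autofluorescence would make the fractional NAD(P)H drop somewhat larger than the one you measure.

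The stable glucose channel shares the illumination, surface and perfusion, which argues against bleaching, lamp drift or time in the device as the cause.

Report the change with the runs as your replicates. The signal combines NADH and NADPH and depends on protein binding and cell thickness, so describe it as a 25% fall in mean NAD(P)H fluorescence, without converting it to a concentration or redox ratio.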